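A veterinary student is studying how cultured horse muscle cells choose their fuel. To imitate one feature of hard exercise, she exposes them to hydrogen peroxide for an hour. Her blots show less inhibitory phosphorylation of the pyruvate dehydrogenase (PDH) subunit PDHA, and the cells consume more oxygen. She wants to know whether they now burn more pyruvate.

**1. Which way has PDH activity probably moved?**

It has probably fallen. In human cells, peroxide reversibly oxidizes three cysteines on DLAT, the complex's E2 subunit, and this inhibition can outweigh the loss of phosphate from PDHA. Glutamine use can account for the extra oxygen consumed, so neither observation establishes activation.

**2. Which measurements would answer her question?**

Above all, she should assay PDH activity per milligram of protein in treated and untreated mitochondria. Her isolation buffer needs phosphatase inhibitors, and she should check every buffer for reductants, which could revive the enzyme. She can then feed intact cells carbon-13 glucose for five to ten minutes and divide labeled citrate by labeled pyruvate. A lower ratio supports reduced flux. Repeating respiration with and without a glutaminase inhibitor tests glutamine's contribution.

**3. Can she assume that horse cells behave like human cells?**

No. The mechanism rests mainly on human cell lines, and findings differ between laboratories. She should treat inhibition as a prediction and check its direction and size with her own assay.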